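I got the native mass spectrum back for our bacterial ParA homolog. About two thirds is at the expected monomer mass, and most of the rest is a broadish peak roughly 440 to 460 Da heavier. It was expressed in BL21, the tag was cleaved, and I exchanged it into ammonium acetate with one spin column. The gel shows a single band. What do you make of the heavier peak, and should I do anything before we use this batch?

It's most likely ADP carried through from E. coli, which is common for ParA proteins. ADP adds 427 Da, or about 450 with magnesium, and residual salt after one spin column would explain the breadth.

To check, desalt again and run a denatured aliquot, where the extra mass should vanish. If it persists, look for a covalent modification by peptide mapping. A raised A260/A280 supports nucleotide, and HPLC of a heat-released extract against ADP and ATP standards will identify it.

For assays with millimolar ATP, I'd use the batch as is, since the ADP should exchange. For nucleotide binding measurements or apo controls, dialyze against a few millimolar EDTA, gel filter, restore magnesium and recheck. Try a small portion first, because apo ParA can be less stable.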